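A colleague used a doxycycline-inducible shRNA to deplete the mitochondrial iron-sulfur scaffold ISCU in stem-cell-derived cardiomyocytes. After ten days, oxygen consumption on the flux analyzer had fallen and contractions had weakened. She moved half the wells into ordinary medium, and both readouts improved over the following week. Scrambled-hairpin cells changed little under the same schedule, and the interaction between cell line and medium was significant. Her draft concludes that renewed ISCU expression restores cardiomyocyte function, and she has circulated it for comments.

The data show that the induced defect is reversible, but they do not establish that ISCU reversed it. Doxycycline slows mitochondrial translation. Healthy cells may have enough reserve to cope, while cells short of iron-sulfur clusters may not. Washing it out would then help only the knockdown line, even if no ISCU returned. Neither the scrambled control nor the significant interaction excludes this explanation.

The essential revision is to supply ISCU without changing the drug.

First, make a synonymously recoded cDNA that the hairpin cannot recognize, under a doxycycline-independent promoter, in a vector that transduces cardiomyocytes well. Titrate it against uninduced cells until protein abundance is close to normal, since an excess could itself be harmful.

Next, let the defect develop and randomly assign wells, balanced for starting function, to ISCU or empty vector. Maintain the same doxycycline concentration in both. Make this the primary comparison, and repeat it across independent differentiations.

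Alongside it, run washout wells, drug-treated scrambled cells, uninduced cells, and healthy cells receiving the ISCU vector. Record respiration and contraction at baseline, early in recovery and at the end. Use sister wells at each point for ISCU protein, aconitase activity and viable cell counts.

If the cDNA improves function with the drug still present, her conclusion is supported. If only washout helps, particularly before ISCU reappears, doxycycline probably contributes to the defect. Rescue is not guaranteed, however, and a failure is hard to interpret until she has excluded poor transduction, toxic expression and earlier cell loss.

The concern rests on limited mouse evidence, and findings from other laboratories are mixed, so she should test it in these cells. She can lower ISCU with siRNA, culture the cells with and without her usual doxycycline concentration, and ask whether they suffer more from the drug than control-transfected cells do.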